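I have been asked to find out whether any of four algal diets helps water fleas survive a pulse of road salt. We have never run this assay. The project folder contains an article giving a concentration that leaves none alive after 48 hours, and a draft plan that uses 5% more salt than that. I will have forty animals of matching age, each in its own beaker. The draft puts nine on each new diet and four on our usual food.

This draft only works if animals on ordinary food really do all die, and I do not know that. I need the number the article tested near that concentration. When all n die, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n), so even six deaths leave room for 39%. Our clone and water may differ too, and a little extra salt does not close that gap. A useless diet could easily end up with several survivors.

I should therefore budget for living controls. For 80% power at two-sided 5% significance, I need roughly 16p(1 − p)/d² + 2/d per group, with p the mean survival and d the difference. Supposing 40% on usual food and 90% on a good diet, I get 19. That 40% is only a planning guess, which untreated runs here could check.

So I will test one diet, randomizing twenty animals to it and twenty to usual food, and salt them together. The verdict will come from Fisher's exact test between those groups. I will also define a swimming impairment score now and use it on both.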